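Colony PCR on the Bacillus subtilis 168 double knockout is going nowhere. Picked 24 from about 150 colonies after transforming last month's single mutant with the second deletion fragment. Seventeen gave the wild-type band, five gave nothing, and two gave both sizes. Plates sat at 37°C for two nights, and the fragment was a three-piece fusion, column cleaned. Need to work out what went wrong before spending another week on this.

Most likely the selection failed and most of those colonies are just the single mutant. Seventeen wild-type bands point that way, and two nights at 37°C gives background time to appear. The causes worth checking, in order, are these:

- The plates were too weak, or the parent already resists the drug. Check that the two deletions use different markers. Pour fresh plates, typically with kanamycin at 5 to 10, chloramphenicol at 5, spectinomycin at 100, or erythromycin at 1 plus lincomycin at 25 µg/mL, and pick after one night.
- The cassette went elsewhere. Carried-over template plasmid can integrate if it has Bacillus homology, and shared cassette sequence can direct it to the first deletion. Column cleaning removes neither template nor wrong fusion products, so gel-purify the full-length band, with about 1 kb of homology on each side.
- The double mutant is very sick or lethal, favouring colonies that keep a wild-type copy. Consider this only once the first two are excluded.

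The quickest test is to streak the 24 picks, the single mutant and 168 on fresh plates of each antibiotic separately. If the parent grows on the second drug, selection is the problem. If the picks die, they were background. If only the picks grow, the resistance is real, and loss of the first resistance suggests a marker swap.

Keep the other seven in play. The two with both bands may be mixed colonies, so streak them to singles and retest. The five blanks may be failed lysis or real knockouts with a longer product. Use purified DNA and pair a cassette primer with one outside the homology arm, then confirm both loci.

If none is right, make the second deletion in 168 and move it into the single mutant using a little genomic DNA, with a no-DNA control. If each single is easy but the double never appears, try it with an inducible copy of one gene.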